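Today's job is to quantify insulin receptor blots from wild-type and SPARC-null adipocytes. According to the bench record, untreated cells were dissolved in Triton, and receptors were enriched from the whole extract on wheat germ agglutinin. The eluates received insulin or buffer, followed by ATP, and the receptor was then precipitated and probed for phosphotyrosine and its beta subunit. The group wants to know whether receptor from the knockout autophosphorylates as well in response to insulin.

Is total receptor the right denominator? I would doubt it if insulin had been added to living cells. There it would meet only the receptors on the outside, and loss of a matrix protein could change their share without any sign on a total blot.

Here the insulin went in after the Triton. Receptors from the plasma membrane and from internal compartments were already in the same solution, with the same access to hormone. Dividing by a surface measurement would adjust for a barrier that was gone before the reaction began.

I'll use the ordinary calculation, then. For each lane I'll divide phosphotyrosine by the mature beta subunit, subtract the matching buffer value, and express the knockout relative to wild type within each preparation. Then I'll summarize across independent preparations, after confirming that the exposures are unsaturated and that insulin, ATP and reaction times were matched.

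My write-up will call this insulin-stimulated autophosphorylation of solubilized receptor, which answers the question the group asked.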